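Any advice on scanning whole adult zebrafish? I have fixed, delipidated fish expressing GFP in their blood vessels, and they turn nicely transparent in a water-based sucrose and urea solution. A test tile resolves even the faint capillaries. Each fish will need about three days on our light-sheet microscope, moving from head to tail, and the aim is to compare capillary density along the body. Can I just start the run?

First add 1 g of EDTP (Quadrol) per 99 g of your solution and check the refractive index. Equilibrate the fish in it in darkness, and use it for both the agarose and the chamber so that it stays in the tissue. Otherwise, tail capillaries may go undetected because GFP weakens over days, even between exposures. EDTP boosts the signal and slows that decline without stopping it. Your medium and species need checking, so pilot spare pieces beside pH-matched ones lacking EDTP. Use gentle illumination, and revisit the first head tile afterward.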